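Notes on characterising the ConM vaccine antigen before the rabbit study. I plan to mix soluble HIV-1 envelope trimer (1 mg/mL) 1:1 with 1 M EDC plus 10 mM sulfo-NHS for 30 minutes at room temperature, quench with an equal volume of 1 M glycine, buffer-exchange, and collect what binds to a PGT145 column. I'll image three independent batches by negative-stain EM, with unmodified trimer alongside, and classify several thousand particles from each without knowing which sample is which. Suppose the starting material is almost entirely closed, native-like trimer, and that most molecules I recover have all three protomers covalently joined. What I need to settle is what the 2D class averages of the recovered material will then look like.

If these images ended up misleading me, where would the fault have entered? My first suspect is the chemistry, since 0.5 M EDC is a heavy treatment, and covalently joined protomers need not be correctly folded. But EDC makes zero-length links between carboxyl and amino groups already in contact, so starting from closed trimers it should mostly fix that arrangement. PGT145 then selects for a quaternary apex epitope that needs a closed trimer. Distorted molecules would have to retain that epitope in large numbers to dominate my classes, which is unlikely. Damage should mainly cost me yield, and the links should help the survivors withstand elution and staining.

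Could I be joining trimers to one another? Such pairs could still bind the column, and I might overlook them during particle picking. At 0.5 mg/mL, though, the trimer is only roughly 1 to 2 μM, and its glycans hinder close protein contact. Internal links should be strongly favoured, so I expect at most a minority of pairs or aggregates, visible in the raw micrographs.

What my comparison really cannot see is local chemical modification. The glycine quench can cap activated carboxyls, and EDC can leave small adducts, potentially altering epitopes while the shape stays normal. Some of this is likely, but it is far below the roughly 2 nm resolution of negative stain. It matters for antigenicity in the rabbits, which needs antibody binding measurements, but will not change the averages.

I expect the recovered material to give compact, closed, native-like trimer classes, appearing as three-lobed triangles or propellers from above and essentially indistinguishable from unmodified ConM. Nearly all classified particles should fall into these classes in all three batches, with few open, splayed or dissociated forms. That result will describe the PGT145-selected product, rather than everything in the cross-linking reaction.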